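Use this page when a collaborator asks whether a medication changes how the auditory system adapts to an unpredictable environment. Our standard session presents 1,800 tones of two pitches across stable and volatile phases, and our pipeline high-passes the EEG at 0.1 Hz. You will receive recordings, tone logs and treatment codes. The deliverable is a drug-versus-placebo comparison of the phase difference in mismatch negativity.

1. Label pitch changes after at least two identical tones as deviants in both phases. The traditional five leaves 50–60 trials per cell, which is marginal for phase differences with our filtering.
2. Use each run's third tone as the standard, which keeps counts comparable.
3. Count trials before comparing treatments, expecting roughly double that number. A strong overall mismatch does not show that you could detect a drug's effect on the phase difference.
4. Prespecify two as primary, but compare estimates and intervals under five, because the supporting evidence covers only one paradigm.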